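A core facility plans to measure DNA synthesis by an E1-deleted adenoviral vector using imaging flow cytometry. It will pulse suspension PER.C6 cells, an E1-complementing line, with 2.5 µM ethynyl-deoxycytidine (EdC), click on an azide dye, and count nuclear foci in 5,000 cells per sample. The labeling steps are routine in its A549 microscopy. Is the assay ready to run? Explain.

Model answer: The labeling relies on cellular metabolism but was validated in another host. Modified precursors that enter DNA readily in one line can fail in a second, probably for lack of an enzyme willing to activate them. If PER.C6 behaves that way, the instrument will undercount foci and a healthy vector will seem defective.

A pilot is therefore needed. EdC fails to label replicating adenoviral DNA usefully in HEK293 and HER911. E1 is not established as the cause, so PER.C6 must be tested directly.

Compare EdC with the substitute that works in those lines, 50 µM 5-vinyl-2′-deoxyuridine, given from 16 to 20 hours after infection. Detect it in fixed, permeabilized cells with intercalating acridine orange–6-methyl-tetrazine (50 µM, four hours, 37°C), because conventional tetrazines fail. Adopt a label only if it coincides with viral DNA-binding protein and exceeds analog-free controls.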